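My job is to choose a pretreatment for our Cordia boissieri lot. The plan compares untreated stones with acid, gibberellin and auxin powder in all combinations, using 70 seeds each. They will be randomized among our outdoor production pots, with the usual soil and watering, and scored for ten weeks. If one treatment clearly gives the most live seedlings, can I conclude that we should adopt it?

I'll be ranking different preparations under a single regime, and that tends to promote whichever one the regime suits. I'm reminded of artificial membranes, where an oil mixture that seals pure lipid can make a lipid-polymer blend look inherently leaky.

For this to send me wrong, the screen would have to reward something that production doesn't. Closed dishes can do that with these stones: gibberellin alone looks best, perhaps because it cannot drain away, and the combination that succeeds in soil gets thrown out.

But this screen already uses our own pots, soil and irrigation. Any leaching or drying will be what the crop experiences too, and ten weeks comfortably covers emergence that averages about a month. I can take a clear winner at face value. I'll run the plan as written and adopt that treatment.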